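Does a process stop when part of its machinery is removed? Inhibit the Golgi sorting factors BIG1 and BIG2, and fluorescent cargo still drains from the organelle, through tubules that rely on microtubules. Disrupt those too, and export halts. What survives a single block may be real activity taking another path.

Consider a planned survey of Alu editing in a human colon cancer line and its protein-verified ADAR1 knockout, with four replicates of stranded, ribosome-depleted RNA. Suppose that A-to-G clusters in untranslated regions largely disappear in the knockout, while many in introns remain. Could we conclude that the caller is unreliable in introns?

That inference requires the one block to be a complete stop. Here editing takes the place of export, ADAR1 of the sorting factors, and ADAR2 of the tubules. Blaming the caller would inflate its error rate and could erase genuine intronic sites.

An ADAR1 knockout does not define zero editing. ADAR2 can sustain approaching half of clustered Alu editing, and, as a particular fact about this nuclear enzyme, what it leaves is mostly intronic. Laboratories have had mixed results, however, so the explanation needs checking in this line.

Sequence an ADAR1/ADAR2 double knockout, and compute E = G/(A+G) over the same clusters in every genotype. A fall of at least 85% in the double knockout validates a cluster, while essentially no change marks it false. Reserve the single knockout for estimating the ADAR1-dependent share, [E(wild type) − E(single)]/[E(wild type) − E(double)], separately for introns and untranslated regions.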